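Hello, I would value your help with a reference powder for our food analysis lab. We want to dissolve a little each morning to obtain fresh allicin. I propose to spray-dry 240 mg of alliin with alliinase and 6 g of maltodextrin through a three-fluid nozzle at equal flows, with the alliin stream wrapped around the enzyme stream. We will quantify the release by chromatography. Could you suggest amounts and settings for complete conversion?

The most valuable change is to wrap the enzyme stream around the alliin. Your proposed layout forfeits more than a fifth of the allicin by leaving too little usable substrate, and spiking the morning's solution with alliinase would not fix it. The reverse layout reaches theoretical yield. Maltodextrin preserves the enzyme well under mild drying, so it can do without the inner position.

1. Dissolve the 6 g of maltodextrin in 194 g of water and make two equal portions.

2. Add your 240 mg of alliin to one and attach it to the inner channel.

3. Add 24 mg of alliinase to the other and attach it to the outer channel.

4. Deliver each at 2.5 mL/min, using a 120 °C inlet and capping the outlet at 50 °C.

5. Assay a sample one hour after dissolution. Complete conversion gives 0.46 mg of allicin per mg of alliin, equivalent to about 110 mg for everything you feed.

Since moisture ruins the powder, pack your enzyme-outside batch in dry, sealed, single-use vials.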